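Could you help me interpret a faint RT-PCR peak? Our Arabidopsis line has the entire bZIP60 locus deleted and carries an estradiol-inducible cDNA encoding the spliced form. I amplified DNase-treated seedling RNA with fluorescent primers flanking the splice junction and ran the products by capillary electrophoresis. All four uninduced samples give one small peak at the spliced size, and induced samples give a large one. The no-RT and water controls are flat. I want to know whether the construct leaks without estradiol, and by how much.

Peaks like these arise when primers copy the cDNA between them and the capillary sorts the products by length. In ordinary plants, most of that template is unspliced bZIP60. PCR across it can yield a little spliced-size product, probably because of its double hairpin, so a faint peak normally needs a genomic DNA background subtracted before it counts.

Your line has no native locus, and its transgene already lacks the intron. There is no unspliced template to generate that artifact, so you can count the whole peak. Subtracting a genomic DNA signal would be wrong here, because your transgene DNA gives a true spliced-size product. The relevant risk is carryover of that DNA, which your flat no-RT controls address.

Go ahead with ordinary quantification.

1. Reverse transcribe equal amounts of RNA from each biological replicate, keeping the no-RT and water controls. Check a reference transcript to confirm comparable cDNA quality.

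2. Serially dilute in vitro transcribed spliced RNA, starting with roughly 1 to 1,000 copies. Take it through the same reverse transcription, PCR and electrophoresis as the samples.

3. Fit peak area against copies over the linear range. Dilute the induced cDNA until its peak falls within that range.

4. Calculate copies per microgram as N × D / m, where N is the interpolated copy number, D is the cDNA dilution factor and m is micrograms of input RNA. If a peak lies below the lowest reliable standard, describe it as detected but too low to quantify.

5. Report the mean and spread for each condition, and express leakiness as uninduced copies divided by induced copies.

Your reproducible peak with clean controls does show that the construct is transcribed without estradiol. It says nothing about IRE1 activity, since this transcript needs no IRE1 processing.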